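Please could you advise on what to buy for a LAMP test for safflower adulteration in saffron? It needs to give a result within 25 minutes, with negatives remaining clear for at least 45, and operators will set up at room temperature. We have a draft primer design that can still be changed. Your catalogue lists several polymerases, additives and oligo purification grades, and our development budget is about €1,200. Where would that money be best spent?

I'd spend it on a warm start polymerase and screening several primer sets, since primer design has the greatest influence on both speed and clean negatives. As a rough allocation:

- Put €450 towards a warm start Bst 2.0 type master mix with fluorescent dye, which limits side reactions during room temperature setup. Screening in 10 to 12.5 µl stretches it further.
- Spend €300 on three desalted primer sets, including loop primers, then four shortened FIP/BIP pairs for the best set. Safflower ITS is a good multicopy target, checked against saffron and related plants such as calendula.
- Allow €150 for extraction supplies and authenticated saffron and safflower.
- Reserve €300 for confirming the winner, including HPLC purified FIP and BIP to compare with desalted ones.

For the shortened pairs, trim both F1c and B1c from their 5′ ends to about 17, 15, 14 and 12 nt (segment Tm roughly 57 down to 40°C). These stems often run faster or cleaner than the usual 20 to 22 nt, but the best length varies, so compare all four with the original.

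Screen at 65°C for 90 minutes, using your lowest required adulteration level, pure saffron and at least eight blanks per set. Include saffron extract spiked with safflower DNA, because its pigments can interfere with amplification and detection. A tenfold dilution often solves that.

I'd skip additives initially. If the best set narrowly misses, try 40 mM guanidine hydrochloride for speed, or 0.4 to 0.8 M betaine for background. A faster, more inhibitor tolerant polymerase is worthwhile if you must use crude extracts, though it may bring negatives up earlier. If a set misses badly, redesign it.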